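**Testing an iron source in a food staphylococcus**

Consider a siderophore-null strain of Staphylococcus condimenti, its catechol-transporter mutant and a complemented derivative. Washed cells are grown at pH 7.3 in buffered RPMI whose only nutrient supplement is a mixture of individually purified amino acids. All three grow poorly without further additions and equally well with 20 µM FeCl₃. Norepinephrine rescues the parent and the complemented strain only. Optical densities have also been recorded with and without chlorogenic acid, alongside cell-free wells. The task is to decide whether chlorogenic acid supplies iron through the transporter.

The ordinary comparison of treated and untreated cultures is appropriate here. That comparison can mislead when a medium contains commercial casamino acids, which may supply catechol-like iron carriers. A siderophore-null parent can then grow in the supposed ligand-free control while its uptake mutant fails. This medium takes its amino acids from purified components, so that source of carriers is absent. There is no reason to reformulate it or add serum to suppress the baseline.

Proceed with the analysis as follows.

1. Review the controls. Poor growth without additions leaves room to detect a benefit. Equal growth with ferric chloride shows that iron is limiting and that the mutant is otherwise capable of growing. The norepinephrine response shows that the assay detects transport through this system. All three requirements are already met.

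2. Correct each reading by subtracting the cell-free well of the same composition. Treated cultures need a blank containing chlorogenic acid, because catechols can form colored products.

3. Calculate the gain for each strain at a common time point, using gain = corrected OD with chlorogenic acid − corrected OD without it. Do this separately for each independent culture, then report the mean and spread.

4. Compare the gains. If the parent benefits, the mutant benefits less or not at all, and complementation restores the benefit, attribute uptake to the transporter. Similar positive gains in all three strains indicate help that does not require it. If the parent gains nothing, there is no evidence of iron delivery at the concentration tested.

5. Withhold the attribution if complementation fails to restore the response, since the mutant's shortfall has not then been tied to the missing gene.

Report the conclusion together with the medium, pH and compound concentration. The untreated cultures serve as a valid baseline, and the existing readings are sufficient for the calculation.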